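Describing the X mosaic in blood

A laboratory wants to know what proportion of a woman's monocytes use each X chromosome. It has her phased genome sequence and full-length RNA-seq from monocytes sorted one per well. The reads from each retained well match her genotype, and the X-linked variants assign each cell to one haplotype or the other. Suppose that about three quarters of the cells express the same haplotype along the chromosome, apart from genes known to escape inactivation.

The natural first step is to divide the cells using that haplotype by all assigned cells, and here it is correct. Bulk RNA needs more care, because mixed genotypes can mimic skew. A bulk sample is therefore rejected if either of two size-matched autosomes, analyzed identically, has a folded ratio of 0.60 or higher. These cells, however, were scored individually, and each belongs to the donor. Report the counted proportion, p = 0.75, with standard error √[p(1 − p)/n], where n is the number of assigned cells.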